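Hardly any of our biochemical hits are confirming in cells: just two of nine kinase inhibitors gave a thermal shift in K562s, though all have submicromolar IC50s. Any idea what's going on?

My best bet is that most of the compounds aren't occupying enough kinase in cells. Biochemical assays often use micromolar ATP, whereas cells contain millimolar levels, so an ATP-competitive inhibitor can easily lose tenfold to a hundredfold in potency. Serum binding, poor permeability and efflux widen that gap. The other main possibility is a false negative, since some inhibitors bind well without measurably stabilizing the full-length protein.

The quickest way to separate these is to repeat the thermal shift in K562 lysate with all nine at 30 to 50 µM, solubility permitting, using your two positives as controls. Lysis removes the membrane barrier and dilutes the ATP. Alongside that, rerun the enzyme assay at 1 mM ATP with 0.01% Triton X-100, which exposes both ATP-sensitive compounds and aggregators.

If a compound shifts in lysate but loses much of its potency at high ATP, you probably need more affinity. If it shifts in lysate and stays potent, suspect exposure, and retry cells at 10 and 30 µM for an hour in serum-free medium. Keep the compound present during heating, because washing can strip off fast-dissociating inhibitors. If it still fails, measuring cellular compound by LC-MS will tell you whether it gets in.

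A compound that doesn't shift even in lysate could be a silent binder, an assay artifact, or selective for the construct or activation state you screened. Test those by NanoBRET or by blotting a direct substrate's phosphorylation before dropping them, and use SPR if you doubt that they bind at all.

If you screened at one temperature, run a full curve from about 40 to 64 °C first, since a shift of one or two degrees is easily missed away from the midpoint.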